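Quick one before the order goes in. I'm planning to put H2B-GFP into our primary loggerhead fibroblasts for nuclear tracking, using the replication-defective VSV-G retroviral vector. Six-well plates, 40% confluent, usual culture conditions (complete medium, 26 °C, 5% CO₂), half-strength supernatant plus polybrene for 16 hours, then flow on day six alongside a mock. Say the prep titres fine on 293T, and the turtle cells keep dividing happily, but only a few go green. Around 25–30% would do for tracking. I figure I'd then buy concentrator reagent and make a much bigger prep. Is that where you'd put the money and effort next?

Is the prep short of particles? It titres well on 293T, though that measures performance in human cells at 37 °C. Is polybrene or the supernatant killing the transduced cells? Healthy growth makes that unlikely. Is day six too early? Probably not, since GFP folds well in the cool and H2B-GFP is stable.

Where else could the vector stall? VSV-G enters cells from a very wide range of animals, so a missing receptor is low on my list. A weak promoter or a turtle restriction factor is possible, and I cannot exclude either. But common viral promoters work across many vertebrates, and there is a plainer difference from the titration.

What happens after binding at 26 °C? The particle must be taken up, escape the endosome and copy its RNA. Its enzymes come from a mammalian virus and are working eleven degrees below their usual temperature. A standard retroviral vector must then wait for mitosis to reach the chromosomes. Your cells divide, but probably much more slowly than 293T. I would expect many incoming particles to stall or decay before integrating.

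Would concentrating fix that? It might add some green cells, but each extra particle faces the same poor odds. Warming could improve those odds for almost no cost. Can the cells take it? Loggerhead embryos develop at around 30 to 32 °C, so a short spell there seems reasonable. I am less sure about 37 °C.

I would hold the order and test warmer transduction with the existing prep. Keep the dose fixed and compare 26, 32 and 37 °C during exposure and the following day. Then return everything to 26 °C and run flow on day six. Include a mock at each temperature to catch heat damage. I am moderately confident that temperature is the better lever, though reaching 25 to 30% remains for that plate to show.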